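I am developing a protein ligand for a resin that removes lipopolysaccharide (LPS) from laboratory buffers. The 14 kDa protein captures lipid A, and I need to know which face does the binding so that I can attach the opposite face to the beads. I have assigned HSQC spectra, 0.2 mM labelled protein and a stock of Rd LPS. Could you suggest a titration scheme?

The usual scheme adds molar equivalents of a compact rough LPS like yours, but it assumes that everything added is accessible. Rough LPS disperses badly, sometimes even in detergent, so a good capture protein may show no shifts.

Use purified smooth LPS first, because its water-loving O-antigen improves dispersal. Prepare it in your protein's buffer without detergent, take a reference spectrum, and add 0.1 mg/mL. Calculate each peak's intensity relative to the reference before going higher. Provided the signals persist, step up to roughly 0.8 mg/mL, and towards 2 mg/mL if shifts remain faint.

Mark residues whose √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation of all shifts. Saturation is unlikely, and total LPS cannot supply a Kd.

A capture protein may well bind whole micelles and lose most of its signals by about 0.5 mg/mL. That would not tell you which face binds. These doses come from limited work on transport proteins, so choose your attachment point only if the marked residues gather on one side.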